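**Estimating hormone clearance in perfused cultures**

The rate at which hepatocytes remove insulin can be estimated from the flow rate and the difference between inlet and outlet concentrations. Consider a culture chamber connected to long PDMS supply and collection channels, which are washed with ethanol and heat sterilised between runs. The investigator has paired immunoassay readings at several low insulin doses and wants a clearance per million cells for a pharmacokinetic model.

Insulin lost to walls is counted as cellular clearance, so block the connecting channels and repeat the measurements. Under a fume hood, fill them with 0.5 wt% MPC polymer (Lipidure-CM5206) in one volume of ethanol to nine of chloroform, empty them, and dry until weight loss ceases. Ethanol alone seems gentler but may provide almost no protection. Chloroform swells PDMS and is thought to embed the polymer, giving blocking that tolerates this cleaning routine. Support comes from albumin alone, so verify insulin recovery without cells before calculating clearance.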